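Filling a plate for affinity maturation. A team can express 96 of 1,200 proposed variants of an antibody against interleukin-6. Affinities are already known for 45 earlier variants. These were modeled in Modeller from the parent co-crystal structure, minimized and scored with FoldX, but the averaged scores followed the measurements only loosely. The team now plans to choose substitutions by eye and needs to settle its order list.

First rebuild the measured variants with Rosetta, keeping the template and minimization unchanged. The loose agreement belongs to Modeller and FoldX jointly, and averaging cannot cancel defects common to every model. Another builder may as much as double the correlation, although the evidence is narrow. For each builder, average scores over about 20 models per variant and correlate them with ΔG = RT ln Kd. Confirm the better pairing on held-out variants, then use it to rank the 1,200 proposals. Fill the plate with diverse, well-ranked candidates, because many individual predictions will fail.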